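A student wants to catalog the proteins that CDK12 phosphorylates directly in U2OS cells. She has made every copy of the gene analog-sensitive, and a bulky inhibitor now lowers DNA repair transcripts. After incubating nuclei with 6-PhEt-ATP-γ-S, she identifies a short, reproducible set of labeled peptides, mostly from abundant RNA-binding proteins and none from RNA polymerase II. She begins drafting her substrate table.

**Which absence matters here?**

The polymerase II C-terminal domain, an established CDK12 substrate, is missing. If her search covered its noncanonical repeats, which trypsin can cut, this suggests weak labeling despite successful inhibition. The kinase may be scarce or its sites already phosphorylated, and which explanation applies is unsettled.

**What change should she try first?**

She should introduce additional, tagged analog-sensitive CDK12 into the same line, demonstrating higher expression by immunoblot and cyclin K association by immunoprecipitation. She then relabels at least two nuclear preparations with 100 µM analog at 30°C for two hours. Several times more sites may emerge, although support for that expectation is limited. Before mass spectrometry, a thiophosphate ester blot of aliquots alkylated with p-nitrobenzyl mesylate should show a clear gain over her original line.

**What belongs in the new table?**

It should list sites shared by all replicates, minus any from wild-type nuclei given analog or overexpressing nuclei given ATP. She should check that polymerase II now appears. Since overexpression can add false targets, she should note which sites respond to CDK12 or CDK12/13 inhibition at native levels and confirm key ones with purified enzyme.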